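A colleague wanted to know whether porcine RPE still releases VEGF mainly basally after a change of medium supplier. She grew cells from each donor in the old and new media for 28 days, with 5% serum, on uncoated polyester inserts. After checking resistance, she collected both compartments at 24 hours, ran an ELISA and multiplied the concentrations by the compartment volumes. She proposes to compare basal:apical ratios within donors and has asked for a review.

Her analysis is appropriate. VEGF ratios become misleading when a collection of only a few hours is used to rank cell polarity across coatings. Polarized cells on a coated surface can then appear to have no basal preference, and the ranking should rest on a membrane marker such as BEST1. Here every insert is uncoated, so no coating can influence either group. She also collected for a full day, and her question concerns secretion itself, for which VEGF is the right readout.

She should proceed as proposed. For each insert, the ratio is (basal concentration × basal volume) ÷ (apical concentration × apical volume), and a value above one means that more VEGF accumulated basally. She can average the log ratios of replicate inserts, subtract the old-medium value from the new-medium value for each donor, and report the mean difference with a confidence interval.

Showing each medium's ratio and the amounts in both compartments will reveal whether the basal preference persists and whether total output has shifted. She does not need sectioning or localization measurements to answer this question.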